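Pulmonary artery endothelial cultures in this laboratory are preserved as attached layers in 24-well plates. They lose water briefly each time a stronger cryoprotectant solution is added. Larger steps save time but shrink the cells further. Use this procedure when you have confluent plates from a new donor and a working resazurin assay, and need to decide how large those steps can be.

Most people reach first for a sucrose titration, hoping to avoid ionic injury. However, sucrose can do more harm to attached endothelium than NaCl at the same nominal osmolality, so it cannot be trusted to isolate volume. Other groups report mixed outcomes, so check each donor as follows.

1. Always titrate both sucrose and NaCl, because no amount of replication with one solute will expose a dependence on solute. Span 500 to 4000 mOsm/kg at intervals of 500, sharing one batch of isotonic HEPES saline containing calcium and magnesium.

2. Correct for nonideality, or the strongest sugar solution will be roughly 30% too strong. Added Osm/kg is approximately m(1 + 0.095m) for sucrose and 1.85m to 2.0m for NaCl, where m is molality.

3. When mixing stocks, estimate osmolality as (W₁M₁ + W₂M₂)/(W₁ + W₂), using each solution's water mass W and osmolality M. Volumes mislead because a litre of 5 molal sucrose contains only about half a kilogram of water. Measure the mixtures, as this estimate is approximate.

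4. Assay with resazurin, apply the two series in parallel for 15 minutes, restore isotonic buffer, culture for 24 hours and assay again. Shared timing keeps the comparison fair.

5. Obtain yield by dividing the after/before ratio by that of isotonic wells receiving the same washes, since washing alone removes some cells.

6. Describe each series by Y = A + (1 − A)/(1 + (ΔM/B)^C), fitting A, B and C against ΔM, the osmolality above isotonic. Similar curves implicate shrinkage. Different ones warrant repeat osmometry and microscopy for detachment. Viscous stripping and salt entry are both unproven explanations.

7. Stay below the onset of appreciable loss in the more damaging series. Isotonic osmolality divided by your chosen value gives the smallest relative osmotically active volume any step may produce.

8. Try the finished loading and removal schedule before adopting it, because swelling and chemical toxicity, which need separate measurement, also affect survival.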